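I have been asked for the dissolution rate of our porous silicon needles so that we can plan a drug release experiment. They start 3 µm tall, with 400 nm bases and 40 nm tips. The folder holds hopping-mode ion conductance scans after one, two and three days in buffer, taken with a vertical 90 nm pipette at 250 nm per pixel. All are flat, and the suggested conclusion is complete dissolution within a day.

Intact needles could look flat too. Their walls are arctan[(400 − 40)/6000], about 3°, from vertical, and their tips are smaller than both aperture and pixel. The current may therefore reach the setpoint only near the substrate, so I cannot fit a rate yet.

I will tilt the pipette and hopping axis to about 33° above the chip, use hops exceeding 3 µm/sin 33°, say 6.5 µm, and rotate the data into substrate coordinates. No critical angle is established, so I must first see needles on a fresh chip.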